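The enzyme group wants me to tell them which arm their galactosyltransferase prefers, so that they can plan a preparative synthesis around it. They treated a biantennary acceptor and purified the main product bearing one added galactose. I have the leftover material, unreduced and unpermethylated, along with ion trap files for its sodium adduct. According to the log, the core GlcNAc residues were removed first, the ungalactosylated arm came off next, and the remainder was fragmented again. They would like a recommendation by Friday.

Any statement about preference depends on which linkage holds the galactosylated arm, so I have to settle that first. The important detail in the log is that an arm came off last. If that was the 3-arm, even a pure 6-arm product will lose 90 Da more readily than 60 Da. By picking the biggest peak, I could report the enzyme's preference backwards. By subtracting the usual 1→6 pattern, I could credit it with a side product it never made.

I will begin by checking that the final precursor is a C ion ending in the branching mannose, with just the longer arm on it. Very weak simple losses would make me wonder whether it is still branched. If an isobaric fragment of different linkage shares the window, I must set aside the loss it contributes.

Next I will tabulate the 60, 90 and 120 Da losses. For these files, my 1→6 reference is 4 : 6±1 : 1±0.5. The familiar 5 : 3.5±1 : 1±0.5 applies when the core leaves last or the residue was never branched. I will accept 1→3 only if 90 reaches five times each of the other two.

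Then I will infuse the leftovers and swap the cleavages, taking the short arm first and the core second, with helium and 30–40% normalized collision energy. A 6-arm product should see its 90/60 ratio roughly halve, from 1.5 to 0.7. Adjusting the energy is no substitute, since it barely moves these ratios. Their experimental basis is slim, so I will also put an authentic isomer through both routes.

If 90 overshoots the relevant range without becoming fivefold dominant, I will suspect both products are present. Two peaks on porous graphitic carbon would not prove that. I would collect each, wait six hours at room temperature and reinject, since anomers each restore the same pair.

Only then will I name the favored arm. I will not quote a selectivity percentage, because these tolerances could conceal a minor isomer.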